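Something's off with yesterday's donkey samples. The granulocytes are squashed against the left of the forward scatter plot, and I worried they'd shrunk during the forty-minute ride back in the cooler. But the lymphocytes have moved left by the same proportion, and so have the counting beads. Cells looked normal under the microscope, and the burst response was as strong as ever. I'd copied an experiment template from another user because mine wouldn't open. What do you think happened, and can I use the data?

The copied template almost certainly brought a lower forward scatter voltage or gain with it, and the data are very likely usable. Beads don't shrink in a cooler, so their moving by the same proportion as the cells points to the measurement. The normal morphology and burst agree.

To confirm it and rescue the run:

1. Compare the settings in yesterday's FCS files with those from a good run. If forward scatter gain matches, check the axis range, area versus height, and area scaling if your instrument uses it. A display difference only needs replotting.
2. Expand the forward scatter axis and redraw the gates, using side scatter to help separate the granulocytes. Recheck the singlet gate too.
3. Look at the threshold, because events below it were never recorded. If lymphocytes and beads form complete clouds, you're fine. If either is sliced off at the left, the counts or percentages that depend on it are unreliable. Burst results still stand provided the granulocyte population is complete.
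4. Check the fluorescence voltages and compensation, which may also have come with the template. Compensation can be corrected afterwards with suitable controls. If the burst channel voltage differed, comparisons within yesterday's run are valid as long as the signal is on scale, but don't pool raw intensities with other days. Percent responding, gated against each animal's unstimulated control, will compare better.

If all the settings match, run the instrument QC beads and ask whoever looks after the cytometer to check for a bubble, dirty flow cell or alignment problem. If populations were cut off, you can recover absolute numbers from a haematology count and smear differential, if you have them from that bleed.

Before the next donkeys, rebuild your template using the settings from a good file, check the first tube before recording, and save a backup. A saved gate around the usual bead position will show any such shift immediately.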